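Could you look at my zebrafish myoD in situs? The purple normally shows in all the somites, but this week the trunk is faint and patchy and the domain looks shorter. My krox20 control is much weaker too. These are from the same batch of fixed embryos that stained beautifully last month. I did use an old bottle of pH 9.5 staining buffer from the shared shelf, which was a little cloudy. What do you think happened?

The old staining buffer is my best bet. Alkaline phosphatase buffer absorbs carbon dioxide and loses pH, while its magnesium can precipitate, which fits the cloudiness. Both probes weakening points to a shared step, and the myoD domain probably looks shorter because its faintest parts fell below detection.

Make fresh buffer on the day with 100 mM Tris pH 9.5, 50 mM magnesium chloride, 100 mM NaCl and 0.1% Tween 20, checking the pH of the Tris stock. Give three five-minute washes before adding NBT/BCIP. If this week's embryos haven't been post-fixed or acid-stopped, wash them into it and try developing them further.

Next run, split some embryos between old and fresh buffer after the antibody washes. If both stain weakly, suspect the NBT/BCIP or anti-DIG antibody. A microlitre of antibody stock in a little fresh staining solution should give colour within minutes. If it doesn't, replace the substrate first, then the antibody.

Should those pass, check the probes on a gel and ask whether the proteinase K aliquot or timing changed, since underdigestion also gives patchy trunks. The embryos should be fine if stored in methanol at -20°C, but fix a new batch if they spent the month in PBS.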